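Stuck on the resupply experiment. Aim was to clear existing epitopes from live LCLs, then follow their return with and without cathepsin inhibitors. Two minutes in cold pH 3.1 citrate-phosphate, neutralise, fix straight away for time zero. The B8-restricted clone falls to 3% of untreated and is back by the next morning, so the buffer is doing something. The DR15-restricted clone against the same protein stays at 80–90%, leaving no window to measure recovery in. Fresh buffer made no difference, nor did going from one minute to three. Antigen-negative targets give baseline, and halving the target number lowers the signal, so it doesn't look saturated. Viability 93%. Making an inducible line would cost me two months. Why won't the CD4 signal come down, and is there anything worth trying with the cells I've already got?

Your wash is probably too short for class II. Class I loses beta-2-microglobulin and peptide quickly at pH 3.1, whereas class II loads in acidic compartments and usually withstands one to three minutes. Try 20 minutes on ice in 0.131 M citric acid, 0.066 M Na2HPO4, pH 3.1, which can clear class II epitopes while leaving LCLs able to present again. Neutralise with excess complete medium and wash several times.

Success may vary with epitope and line, so check that time zero is near baseline, adjusting the exposure if needed, and that stripped cells survive reculture and present added peptide. Then reculture with and without inhibitors, sampling through the first day and for several days afterwards. Subtract antigen-negative background and express each signal as a fraction of unstripped cells.

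If that fails, I'd try these in order:

1. Electroporate antigen mRNA into your antigen-negative LCLs, provided they carry DR15, at roughly 5 to 10 µg per five million cells. Plasmid also works, though less efficiently. Add inhibitors immediately and fix at 0, 6, 12, 24 and 48 hours and beyond, checking that antigen expression is comparable. Keep the protein's normal localisation so that you study the same pathway.

2. Feed those cells recombinant protein or antigen-positive lysate, after an hour's pretreatment with inhibitor. This may be quicker, but it tests processing of exogenous antigen, which can use different proteases.

3. Treat your existing antigen-positive LCLs with inhibitor for two to four days, refreshing it daily, and follow the decline. If recognition falls, wash out and follow recovery. This preserves natural expression, but requires tolerable dosing and a reasonably short-lived epitope. A peptide pulse and chase on the negative cells will estimate its lifetime.

Reasonable starting doses are 10 µM E-64d or 100 µM leupeptin. Fix before adding the clone so the drugs don't affect it, and include vehicle and limiting peptide controls at each time. Cathepsin inhibition also blocks invariant chain breakdown, so check surface DR and use an unrelated class II epitope, if available, before claiming a specific effect on your antigen. Some epitopes increase because cathepsins normally destroy them.

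I'd keep the inducible line as a last resort. Class II can draw slowly on accumulated protein, so switching antigen on, even with mRNA, can add days of lag and make resupply look slower than it is.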